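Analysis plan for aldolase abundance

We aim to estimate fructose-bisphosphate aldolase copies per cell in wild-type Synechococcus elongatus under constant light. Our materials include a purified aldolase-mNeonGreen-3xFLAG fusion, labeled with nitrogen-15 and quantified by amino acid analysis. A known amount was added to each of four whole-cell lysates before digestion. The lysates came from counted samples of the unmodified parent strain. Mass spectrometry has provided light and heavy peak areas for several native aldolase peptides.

We will first establish which cells made the protein being counted, because that decides whether any abundance correction is needed. When S. elongatus expresses a C-terminal mNeonGreen-3xFLAG fusion from the native locus, the protein may fall to about half its normal level. A count from such cells would provisionally be doubled to estimate the wild type.

Here the lysates came from unmodified cells. The fusion entered only after lysis, in a known amount, so it could not affect how much aldolase those cells contained. We will therefore use ordinary isotope dilution, with no tagging correction.

For each shared peptide, we will multiply the light-to-heavy ratio by the moles of standard added. We will take the median across peptides, multiply by Avogadro's number and divide by the number of cells in the sample. Routine checks will cover completeness of lysis and digestion, isotope incorporation, linear response and agreement among peptides. We will report the mean and standard deviation across lysates directly as wild-type subunits per cell.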